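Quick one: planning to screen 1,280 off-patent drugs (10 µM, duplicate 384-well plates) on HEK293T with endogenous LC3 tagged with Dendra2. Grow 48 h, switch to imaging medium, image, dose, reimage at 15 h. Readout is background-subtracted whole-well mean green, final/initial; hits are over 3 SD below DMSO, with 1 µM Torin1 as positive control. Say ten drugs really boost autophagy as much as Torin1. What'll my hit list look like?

Let's write down what we measure: whole-well green is roughly the number of cells times the reporter per cell. We never photoconvert the Dendra2, so reporter per cell reflects synthesis as well as degradation. Dividing by the initial image corrects for seeding, but not for anything that happens to cell number after dosing.

So could cell loss or arrest reach our threshold? If DMSO wells vary by roughly 5%, a hit needs only a 15% deficit. HEK293T cells double about daily, so controls with room to grow could gain around 50% in 15 hours. A drug that stops that accumulation would read about a third below DMSO without touching autophagy. Confluence would reduce this effect, but dying cells can still leak reporter or lift out of focus, and this line detaches easily.

Next we ask how common such drugs are. Off-patent libraries contain anticancer agents, cardiac glycosides, anthelmintics and antiseptics, many of them potent at 10 µM. If roughly 2 to 5% reduce the signal enough, we get about 25 to 65 extra hits. Translation inhibitors can also score, because LC3 keeps being degraded without being replaced. Duplicates won't remove these reproducible effects, and a good Torin1 window won't distinguish them, especially as Torin1 itself slows growth and translation.

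We should therefore expect most or all of the ten real enhancers, provided Torin1 clears the cutoff comfortably, in a list probably numbering a few dozen and dominated by toxic, cytostatic or synthesis-blocking drugs. Some of those may outrank Torin1. To sort them, we check cell number and morphology and measure fluorescence per live cell. Then we photoconvert and follow red decay, allowing for dilution by growth, and keep the drugs whose accelerated decay is blocked by bafilomycin A1 or ATG5 loss.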